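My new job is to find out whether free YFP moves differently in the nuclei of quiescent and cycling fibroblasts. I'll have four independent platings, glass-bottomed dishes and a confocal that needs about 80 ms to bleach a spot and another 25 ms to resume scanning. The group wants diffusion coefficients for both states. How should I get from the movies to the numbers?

Each curve will add together molecules that needn't share a speed. If I squeeze a mixture into one rate, the answer depends on its proportions as well as its speeds, and I can't tell afterwards which changed.

Here a slow few percent of YFP would count for more than their share, since they'd sit through the bleach while fast molecules came and went. Whichever state had more of them could show a lower fitted D despite an identical fast D. I'd report altered mobility for protein that mostly hadn't changed. The literature is split on whether this pool exists, so my nuclei will have to decide.

I'll build a diffusion simulation with no flux across the nuclear outline, include both the 80 ms and the 25 ms, and tune bleach strength to the first post-bleach profile. Recordings must include the tail, as a slow pool might take fifty times longer to recover. Each state gets a one-component fit first, then two components from several starting values. Only the removal of a repeatable mismatch in the averaged residuals, especially early on, will justify the extra pool. My table will compare fast D and pre-bleach slow fraction in separate columns.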